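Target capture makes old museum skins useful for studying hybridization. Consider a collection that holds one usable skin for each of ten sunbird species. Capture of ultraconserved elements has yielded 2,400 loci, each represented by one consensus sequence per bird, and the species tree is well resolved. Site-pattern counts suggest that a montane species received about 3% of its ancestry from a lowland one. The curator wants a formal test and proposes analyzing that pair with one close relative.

With one sequence per species, bpp can decisively support a contribution this small in a triplet yet lose it when species or other gene-flow events are added. The test must therefore vary both.

Start the ten-species runs first, on the fixed tree, saving time by splitting the loci into random halves. Locate major gene flow elsewhere, including between ancestors and between sisters, fitting both directions with `thetamodel = linked-msci`. Meanwhile, analyze several triplets and sets of about five species that include the lineages involved. Fit the five-species and full sets with and without the major events.

For the introgression probability φ in each direction, use a uniform prior and calculate B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε = 0.01, then 0.001. Values above 100 support the event, and values of 0.01 or less reject it. Tabulate φ, its interval and B for every run.

Claim introgression only if support persists, including with all ten birds. Otherwise report it as unresolved. Evidence on this instability is limited, and the largest analysis is not necessarily the correct one.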